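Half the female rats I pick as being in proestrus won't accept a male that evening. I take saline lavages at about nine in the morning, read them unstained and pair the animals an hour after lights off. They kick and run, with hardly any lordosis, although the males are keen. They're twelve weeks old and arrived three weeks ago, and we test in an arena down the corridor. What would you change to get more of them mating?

I'd tighten the staging first, because a single unstained smear is easy to misread. Lavage daily for two cycles, use only regular cyclers, and stain with crystal violet. Look for clusters of round nucleated cells with almost no leukocytes. Mostly cornified cells usually mean you've missed her night.

Next, pair three to four hours after lights off, since some may not be receptive yet. Unfamiliar surroundings can also interfere, so give them ten minutes in the arena on three earlier days, and transport them covered.

Before pairing, stroke the flanks and check for lordosis. Retry refusers two hours later and smear them next morning. Late acceptance points to timing, while leukocytes point to staging.

If you don't need natural cycles or pregnancies, ovariectomised females primed with estradiol and progesterone are the most reliable option.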